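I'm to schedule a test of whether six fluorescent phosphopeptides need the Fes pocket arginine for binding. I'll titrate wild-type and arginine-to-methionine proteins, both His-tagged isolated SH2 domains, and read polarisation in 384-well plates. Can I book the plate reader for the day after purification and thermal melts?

That depends on whether the mutant needs longer characterisation, since an edit aimed at one function can quietly spoil another. In riboswitches, base-pair flips meant to block one RNA fold can, for unknown reasons, also weaken the hairpin that stops transcription. To mislead me, though, the second function must feed into my readout. In whole Fes it might: this substitution perturbs the SH2 surface that activates the kinase, so lost activity needn't reflect lost binding.

My proteins have no kinase domain, and I'm measuring binding itself. No interdomain contact can contribute to the signal. I'll book the next day and, provided both proteins are folded, run their titrations side by side in triplicate.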